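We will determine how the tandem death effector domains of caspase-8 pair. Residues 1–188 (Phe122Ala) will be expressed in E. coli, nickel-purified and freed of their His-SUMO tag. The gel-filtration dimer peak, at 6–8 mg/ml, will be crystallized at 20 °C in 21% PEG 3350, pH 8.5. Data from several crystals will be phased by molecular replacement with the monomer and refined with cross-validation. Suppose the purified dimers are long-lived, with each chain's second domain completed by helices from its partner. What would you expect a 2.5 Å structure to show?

The structure should show a domain-swapped dimer. Each chain's first death effector domain should retain its usual helical bundle, while the second opens and exchanges helices with its partner. This gives two composite second domains, each closely resembling the monomeric fold, joined by hinge segments that cross between the subunits.

A crystallographic pairing always raises the question of whether the lattice created it. Here, however, the dimer is isolated by gel filtration before crystallization, is long-lived, and is held together by helices that complete each partner's hydrophobic core. Replacing that arrangement would require partial unfolding and reassembly, which weak lattice contacts are unlikely to drive in PEG at pH 8.5 and 20 °C. Packing may adjust the hinge angle or surface loops, but it should not change which helices are shared. The intertwined interface should also be much more extensive than ordinary crystal contacts.

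Molecular replacement with the monomer should work because each composite unit preserves nearly the same fold. At 2.5 Å, difference and omit maps should show an ordered hinge running across to the partner instead of turning back as in the search model, and rebuilding it should improve the fit. The two chains may occupy one asymmetric unit or be related by a crystallographic twofold axis. Either way, the model should reveal how this Phe122Ala construct pairs in solution, identifying the exchanged helices and the residues that anchor them.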